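Excluding CD3-positive events is meant to remove T cells from a count of natural killer cells. After the two are cultured together, however, killer cells can wear CD3 taken from activated T cells, and the gate removes them as well.

Zebrafish imaging has a related difficulty. When red muscle precursors are killed, wounded fibres can briefly glow red, probably with released protein, and be mistaken for fibres that precursors repaired. In each case, a cell is classified by something apparently borrowed.

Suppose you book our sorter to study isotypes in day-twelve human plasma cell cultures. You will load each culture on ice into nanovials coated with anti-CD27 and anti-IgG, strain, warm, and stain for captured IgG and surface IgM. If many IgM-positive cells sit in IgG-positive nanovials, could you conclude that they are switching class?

Double positives that appear after unlike cells have mingled may reflect an exchange of material. Here IgG secretors are the lenders, and the IgM cells' nanovials are the borrowers. Release continues at a low level on ice, so you could report a transitional population that doesn't exist.

Washing cannot undo the capture, so we ask you to prevent it. Treat the cells with about 25 µg/mL unconjugated anti-IgG before they meet the nanovials, and rinse it out cold before warming. Limit secretion to about 30 minutes to preserve dynamic range. Bring an unblocked tube too: blocking should lower IgG on the IgM-positive events while leaving the bright secretors bright.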